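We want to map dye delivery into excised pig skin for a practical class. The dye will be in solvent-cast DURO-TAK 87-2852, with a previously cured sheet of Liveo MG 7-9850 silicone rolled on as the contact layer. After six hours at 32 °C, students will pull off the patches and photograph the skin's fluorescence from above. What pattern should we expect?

Your picture depends on a stack separating at the intended boundary, yet it contains another boundary that was merely pressed shut. Under stress, the weakest attachment goes first, and whatever moves can be mistaken for biology. Histologists meet this when a porous implant washes off a slide during staining and the hole is read as a cyst.

You risk the reverse, an unwanted presence. Laminated silicone holds this acrylic poorly and can stay on the skin. If it contains dye, expect bright islands or even a whole patch outline, which students would score as delivery.

Make the patches by curing liquid silicone directly on the matrix, where it probably gains its hold by wetting the surface. Get residual solvent below 1%, then spread the 1:1 mixture at 15–20 mg/cm² and heat for 20 minutes at 80 °C. Both dryness and thickness matter for curing, and 10 mg/cm² is unreliable. Your dye needs its own trial, since it might suffer from heat or inhibit the platinum catalyst. Before the class, press a patch onto a test surface, peel it straight off and check that no gel remains.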